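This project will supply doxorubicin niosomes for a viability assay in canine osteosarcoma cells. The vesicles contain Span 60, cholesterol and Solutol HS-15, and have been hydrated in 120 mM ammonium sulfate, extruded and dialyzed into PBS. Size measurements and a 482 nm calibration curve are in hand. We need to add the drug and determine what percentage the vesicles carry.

Entrapment will be measured after exchanging the vesicles into 0.1 M Tris, pH 9.0, and incubating them with doxorubicin for about an hour at room temperature in darkness. We will omit the 60 °C incubation customary for liposomes, because heat appears to drain the gradient that draws drug into these niosomes. Replacing PBS should roughly double measured entrapment, probably because more drug is uncharged and can enter. After cold pelleting, we will calculate percent entrapment as 100 × (1 − supernatant concentration/total concentration). Vesicles with Tris on both sides will show how much uptake needs no gradient, and a vesicle-free tube will reveal precipitation.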